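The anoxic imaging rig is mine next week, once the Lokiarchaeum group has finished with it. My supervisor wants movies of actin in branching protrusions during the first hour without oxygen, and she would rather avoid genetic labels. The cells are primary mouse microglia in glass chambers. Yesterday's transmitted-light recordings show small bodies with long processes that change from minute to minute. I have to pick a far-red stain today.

Do I need to borrow the other group's staining recipe? They use original FastAct with a long incubation because probes that perform well in eukaryotes can barely label their archaeon, possibly owing to its divergent actin. My cells come from mice and have the kind of actin these reagents were developed for. Sharing a microscope changes nothing about that. I will pick FastAct_X for its suitability for rapidly turning over filaments, load it according to the manufacturer's instructions before removing oxygen, and keep my customary dye-free well to check that motility is unaffected.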